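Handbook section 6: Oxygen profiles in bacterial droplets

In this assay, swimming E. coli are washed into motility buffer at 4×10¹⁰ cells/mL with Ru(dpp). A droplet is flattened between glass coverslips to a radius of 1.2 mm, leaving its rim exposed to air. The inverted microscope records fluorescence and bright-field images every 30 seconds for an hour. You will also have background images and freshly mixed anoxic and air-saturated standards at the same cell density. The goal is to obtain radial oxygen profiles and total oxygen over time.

1. Outline any dense central core in every bright-field frame, and mask it before converting fluorescence. Cells that run out of oxygen stop swimming and sink, forming a scattering layer above the objective. The resulting dimness reads as oxygen. Mixed standards lack this layer, and transmitted-light corrections may fail because they average over depth. One mask will not serve throughout, since cores can appear within minutes and later erode.

2. Confirm at high magnification that the core's cells are immotile, then label it "inferred anoxic". This inference fails if something else stopped them. Direct measurement needs a readout such as lifetime imaging. Convert frames without a core in full.

3. Calculate the penetration length, L = √(D·c_sat/(k·n)), to check your outline. D is oxygen diffusivity, c_sat is saturation concentration, n is cell density, and k is about 4×10⁴ molecules per cell per second in buffer. Here the motile shell should initially be roughly 400 µm wide.

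4. Subtract background and average the shell's intensity by distance from the rim. Swimming keeps these cells vertically mixed, so the standards apply. Flag the crowded band at the air interface, which may also scatter light.

5. Divide by the air-saturated signal to get F = I/I_air. Calculate c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is F for the anoxic standard. This assumes linear Stern–Volmer quenching, so use an empirical curve if your calibration deviates. Do not pin the rim to saturation, because slow interfacial transfer can hold it lower.

6. Integrate over the shell alone, since the core would add false oxygen to the total.

7. Check that oxygen approaches zero at the core boundary. Glass admits none, so an apparent rise further inward signals the artefact. Open droplets, permeable walls or cells that swim anaerobically may invalidate this procedure.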